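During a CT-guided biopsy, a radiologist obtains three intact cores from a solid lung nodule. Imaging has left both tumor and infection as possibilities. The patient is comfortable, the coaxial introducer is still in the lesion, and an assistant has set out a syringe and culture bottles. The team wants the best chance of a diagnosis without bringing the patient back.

**1. What should happen before withdrawal?**

Aspirate through the introducer, which needs no new needle. Keep sterile portions for microbiology and fix the rest in formalin for a cell block.

**2. Why not culture it all?**

Even intact cores can miss tumor. The block is weaker alone but catches different cancers, so count malignancy in either specimen.

**3. How much does this help?**

It may halve missed cancers, although the evidence is limited. Check by tracking the share of your confirmed cancers that only the block detected.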